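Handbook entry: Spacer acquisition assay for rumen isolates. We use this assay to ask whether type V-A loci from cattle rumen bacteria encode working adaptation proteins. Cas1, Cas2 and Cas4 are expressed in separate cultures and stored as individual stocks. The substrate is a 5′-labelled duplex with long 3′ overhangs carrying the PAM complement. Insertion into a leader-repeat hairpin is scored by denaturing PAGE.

1. Prepare 20 mM HEPES (pH 7.5), 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Titrate Cas4 over a time course, choosing conditions where shortened DNA persists. Too much digestion destroys the substrate, while nanomolar enzyme is unlikely to suffice.
3. **Give Cas4 the DNA before Cas1 enters the tube.** Start from 5 µM Cas4 and 10 nM duplex for 30 minutes at 18 °C. Type V-A Cas1 can block trimming, so a combined master mix can make a working locus look dead.
4. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Excess Cas2 favours full-site insertion.
5. Stop with EDTA and proteinase K to end catalysis and release the DNA.
6. Include simultaneous and no-Cas4 reactions for every isolate. The order effect is known from only one system, and some Cas4 proteins require Cas1.
7. Test pre-trimmed DNA without Cas4 to confirm that the integrase works.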